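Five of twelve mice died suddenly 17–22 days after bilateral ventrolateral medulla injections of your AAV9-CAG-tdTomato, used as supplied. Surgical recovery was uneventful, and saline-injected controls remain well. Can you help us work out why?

I'm sorry about your mice. The likeliest cause is dose-related toxicity from the undiluted vector, which in this region can appear suddenly at two to three weeks. The mechanism is uncertain, but AAV9 with CAG drives very strong tdTomato expression that builds over that period, and bilateral damage here can disable breathing and blood pressure control. The delay and healthy saline controls argue against surgery.

Please pause injections and have your vet assess the seven survivors today. Because deaths were sudden, monitoring may give little warning, and I'd perfuse them now. Compare NeuN, Iba1 and GFAP staining with the controls, and examine the lungs for aspiration.

Neuron loss where expression is strongest would support overexpression. An immune response to the capsid or reporter comes next, suggested by abundant CD3-positive cells, and also calls for a lower dose. A lot problem is less likely, but send us the lot number, injected volume, coordinates and handling history so we can review its titer, purity and endotoxin information. Keep any remaining vector at −80°C for testing.

Next time, pilot roughly 1 × 10^11 and 1 × 10^12 vg/ml, freshly diluted in sterile PBS (usually tenfold or more), at 50 nl per site in up to three sites unilaterally. No safe threshold is established, so follow three mice per dose beyond four weeks with daily weight and breathing checks, and confirm healthy tissue before going bilateral. Anti-RFP staining will recover dimmer axons. If damage persists, use hSyn or a Cre-dependent construct to restrict expression, but pilot its dose too, since Cre dependence alone doesn't prevent this toxicity.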